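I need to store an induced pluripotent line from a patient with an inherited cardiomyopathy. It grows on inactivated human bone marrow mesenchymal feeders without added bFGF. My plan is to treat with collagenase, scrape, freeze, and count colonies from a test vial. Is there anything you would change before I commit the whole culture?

Try Accutase single cells first. For H1, H9 and DF19 on adipose mesenchymal feeders without added bFGF, they yield more colonies after thawing than scraped clumps, and bFGF suppresses their recovery. Your line and feeders differ, so freeze matched wells both ways. Thaw equal fractions into triplicate wells, with and without bFGF. By day 12, before colonies merge, score the number and total area of undifferentiated, alkaline phosphatase-positive colonies. Omit bFGF only if that improves yield without extra differentiation. Bank single cells if they give more colonies and no less area, and otherwise keep clumps.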